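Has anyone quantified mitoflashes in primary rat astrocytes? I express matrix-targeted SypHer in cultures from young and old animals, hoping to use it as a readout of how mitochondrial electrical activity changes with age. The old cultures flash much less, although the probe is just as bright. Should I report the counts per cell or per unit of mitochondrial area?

Add TMRM, film both probes simultaneously at least once per second, and count transient TMRM drops first. Then check each for a SypHer rise with matching onset. Report drops per cell per minute and the percentage that flash.

A flash is only the pH response to a drop. Gene loss or stress can suppress it while drops continue, so neither normalization would show that your old astrocytes are electrically quieter.

Results vary among labs and may not transfer to astrocytes, so verify that nearly all drops flash in healthy young cultures.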